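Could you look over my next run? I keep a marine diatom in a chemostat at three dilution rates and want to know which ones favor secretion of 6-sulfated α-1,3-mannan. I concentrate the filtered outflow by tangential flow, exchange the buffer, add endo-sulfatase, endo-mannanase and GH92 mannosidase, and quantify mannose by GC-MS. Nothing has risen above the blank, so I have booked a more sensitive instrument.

Change the preparation first. Your membrane retains other polymers too, and active enzymes can fail completely on such concentrates, so these runs are inconclusive. Load filtered outflow onto an anion exchanger, wash with 1.35 M NaCl, elute with 2.5 M and desalt before digesting. Confirm the elution position by acid hydrolysis of salt fractions. Then include an exo-acting mannose-6-sulfate sulfatase, because your three enzymes release mostly mannose-6-sulfate, which your mannose peak misses. Evidence for the interference is limited, so accept a negative only if added pure mannan responds equally in eluate and buffer.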